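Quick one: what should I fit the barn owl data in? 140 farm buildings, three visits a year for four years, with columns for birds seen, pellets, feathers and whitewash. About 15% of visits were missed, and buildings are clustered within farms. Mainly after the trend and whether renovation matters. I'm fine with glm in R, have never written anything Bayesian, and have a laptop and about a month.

Use the R package unmarked. Its formulas feel like glm, it runs quickly on a laptop, and it allows for owls you overlooked.

1. Make one row per building per year (560 rows) with three visit columns. Enter missed visits as NA, never zero.
2. Score a detection for a bird or fresh pellets. Old pellets, feathers and whitewash can outlast the owl and hide a decline, so if freshness wasn't recorded, compare results from all evidence and birds only. If the conclusions differ, try occuFP, which allows false detections, coding birds seen inside as certain and undated sign as uncertain.
3. Build an unmarkedFrameOccu and fit occu(~ date + renovated ~ year + renovated + (1 | farm), data = umf). Detection comes first, and includes renovation because it may change how visible sign is. Scale date, code year 0 to 3, and let renovation status vary by year.
4. Check fit with mb.gof.test in AICcmodavg, using the version without the farm term.
5. Because buildings repeat across years, check your intervals by bootstrapping whole farms with that simpler model. This is also your fallback if the random effect won't converge.

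Use colext, also in unmarked, if the real question is whether renovation makes owls leave. For both farm and building random effects, ubms is Bayesian but uses nearly the same syntax.

Count the renovated buildings first, since with only a dozen or so the effect will be imprecise in any package.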